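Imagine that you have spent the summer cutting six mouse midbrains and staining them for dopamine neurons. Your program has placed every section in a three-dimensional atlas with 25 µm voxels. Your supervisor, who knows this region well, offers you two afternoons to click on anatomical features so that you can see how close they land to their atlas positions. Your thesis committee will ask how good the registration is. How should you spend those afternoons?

Spend part of them on a brain that you have manufactured. On real tissue, when her click lands away from its target, you can't tell who missed. An expert can miss by several times as much as the program, and asking her to click again only tells you whether she is consistent. You need a case where you know the answer.

So ask her for about twenty landmarks scattered across the atlas. Then cut the atlas digitally, as obliquely as you cut your tissue and at the same interval, and throw out partial slices at the ends. Turn and slide each slice at random. Try limits of two and a half degrees and ten pixels, then tune them to your material. Add warps borrowed from your real registrations and change the contrast. Keep every transform! Together they give you G, the true route back to the atlas.

Now let the program find its own route, T, with your ordinary settings. It must search for the angle and planes itself. Your supervisor gets the same stack, unregistered, along with several real brains. Show her no transforms or results, and let her find the sections.

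Call the atlas landmark a, her click h, and the correct spot on the nearest slice s. Check first that G takes s to within half a section interval of a. How wrong was she? That's the distance from G(h) to a. How wrong was the program? That's T(s) to G(s). What would the conventional target registration error say? That's T(h) to a. Measure in three dimensions and multiply by your 25 microns.

Show your committee all three distributions, next to each real brain's score labelled as combined error. Real scores near her own error mean you've probably reached the limit of your ruler. Far larger ones send you to the overlays, looking for bad alignment or unclear anatomy. Don't subtract, because these are noisy numbers from different conditions. And admit that your manufactured brain flatters the program, with its matching anatomy, intact tissue and familiar warps.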